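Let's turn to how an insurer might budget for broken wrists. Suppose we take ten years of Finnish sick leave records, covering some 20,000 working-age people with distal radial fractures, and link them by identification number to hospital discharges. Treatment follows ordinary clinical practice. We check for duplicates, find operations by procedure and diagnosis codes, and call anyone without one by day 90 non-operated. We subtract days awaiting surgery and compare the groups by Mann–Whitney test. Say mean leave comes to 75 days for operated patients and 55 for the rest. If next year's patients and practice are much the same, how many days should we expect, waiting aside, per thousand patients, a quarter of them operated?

We might first worry that patients were not assigned to surgery at random. Surgeons tend to operate on displaced or unstable fractures, which may need longer leave however they are treated, so the 20-day gap mixes the effect of the operation with the severity of the injury. That would matter if we wanted to know how many days we could save by operating less often. For a budget, however, we need only know how long each group stays off work. If next year's patients are much the same, and surgeons choose among them in the same way, the same mix of fractures will fall into each group, and our averages already include it.

We can therefore use the means as they stand. The 250 operated patients, at 75 days each, contribute 18,750 days, and the other 750, at 55 days each, contribute 41,250. That averages 60 days per patient, so, waiting aside, we should budget for about 60,000 days of sick leave per thousand patients.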